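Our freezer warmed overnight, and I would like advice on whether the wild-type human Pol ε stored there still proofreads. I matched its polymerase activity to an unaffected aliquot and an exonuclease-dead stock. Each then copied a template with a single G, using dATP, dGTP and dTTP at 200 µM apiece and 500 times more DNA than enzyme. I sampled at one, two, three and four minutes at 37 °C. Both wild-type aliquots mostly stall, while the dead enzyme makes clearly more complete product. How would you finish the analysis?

Bands like these arise when the polymerase reaches a base whose partner is missing. It either stalls or adds a wrong nucleotide and carries on. A working exonuclease removes many of those errors, which reduces complete product.

That logic can break down at template C without dGTP, where intact human Pol ε mostly inserts A and gets through about as well as the dead enzyme. Your enzymes were challenged at G, so you can interpret the gel in the usual way.

Measure the stalled and complete bands, and express bypass as 100 × complete / (complete + stalled). Unextended primer stays out of the sum. Verify that product builds up, much of the primer is left and the percentage is flat, then average the four samples. Not every laboratory sees the same base dependence, so confirm numerically that the unaffected aliquot falls below the dead stock, as your gel suggests. If the warmed aliquot agrees with the unaffected one within replicate scatter, it shows no detectable loss of proofreading and you can keep using it.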